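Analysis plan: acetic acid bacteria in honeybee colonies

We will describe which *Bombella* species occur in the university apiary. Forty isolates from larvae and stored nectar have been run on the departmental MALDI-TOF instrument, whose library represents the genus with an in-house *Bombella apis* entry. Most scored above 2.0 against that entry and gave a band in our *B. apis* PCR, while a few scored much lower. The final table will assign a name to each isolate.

Isolates passing both tests will be entered as "*Bombella* sp., presumptive *B. apis*". A sister species absent from the library can share enough protein peaks and primer sites to pass both, even when distant relatives clearly fail. We will assign species only after comparing near-complete 16S and housekeeping gene sequences with type strains. Doubtful cases must reach the species boundary of 95–96% average nucleotide identity, calculated in both directions. Evidence for such false matches is limited and varies between laboratories, so we will also run the closest confirmed relative through both tests.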